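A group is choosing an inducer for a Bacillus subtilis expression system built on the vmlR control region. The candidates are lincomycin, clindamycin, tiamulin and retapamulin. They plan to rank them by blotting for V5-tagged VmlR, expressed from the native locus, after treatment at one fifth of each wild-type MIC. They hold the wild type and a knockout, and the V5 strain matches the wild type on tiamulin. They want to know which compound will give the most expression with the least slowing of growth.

Establish wild-type, V5 and knockout MICs side by side for all four compounds before ranking any of them. The reason follows from how a band arises.

The drug induces VmlR but also inhibits the ribosomes that make it, and VmlR relieves that inhibition. Band strength therefore depends on both induction and how well the tagged protein works.

For one drug, call the three MICs W, T and K. Native protection factors as W/K = (W/T) × (T/K). The first term is the loss from tagging, and the second is the protection left. Loss can be absent for one compound and roughly eightfold for its analogue. There is too little evidence to predict which compounds will suffer, so each needs its own measurement.

Since T should lie between K and W, use twofold dilutions from K to 2W. With limited space, centre on W/4 and extend at least to W/32. Believe a single-step difference only when it recurs.

The planned dose, W/5, equals (W/T)/5 times the V5 strain's MIC. With no loss, that is 0.2 MIC. With an eightfold loss, it is 1.6 MIC, and a good inducer could rank last because the cells have stopped growing. Doses must therefore be fractions of T. Run growth curves and blots over a series for each compound, going down to 1% of T or lower, since the peak may lie far below inhibition.

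Reporting induction requires T/K to be comfortably above one for every compound, but W/T need not equal one. Eightfold protection is a rough guide rather than a tested cutoff. Change the tag if T approaches K, or if it impairs a native activity you need to measure. Any mutants made from this strain inherit its loss, so compare them with T and report W/T for each drug.

Finally, reduced protection can shift the response along the dose axis. If the final host has native VmlR, confirm the ranking and doses by measuring transcripts in the wild type.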